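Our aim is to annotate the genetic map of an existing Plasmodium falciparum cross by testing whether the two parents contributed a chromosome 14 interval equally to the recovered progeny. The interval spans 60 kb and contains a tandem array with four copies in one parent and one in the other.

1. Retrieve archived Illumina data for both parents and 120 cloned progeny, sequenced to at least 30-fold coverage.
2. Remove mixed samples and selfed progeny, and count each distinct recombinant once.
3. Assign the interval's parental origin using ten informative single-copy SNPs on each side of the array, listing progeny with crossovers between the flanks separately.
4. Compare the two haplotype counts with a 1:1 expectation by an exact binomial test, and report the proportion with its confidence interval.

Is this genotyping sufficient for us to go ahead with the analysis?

The tandem array is the awkward part of this interval, since reads from four copies and from one will pile onto the same reference sequence. If parental origin were being called from depth across it, I would worry about uneven coverage in such an AT-rich genome. But the outline asks only which parent supplied the interval, and it reads that from single-copy SNPs outside the array. Even a gain or loss of copies during culture would leave that assignment intact.

Would deeper sequencing help? Blood-stage parasites are haploid, so a clone should show one allele at each site, and 30-fold coverage is already beyond what that call normally needs. Some sites may be thinly covered, but with ten informative SNPs on each side, an occasional missing or wrong call should not change the haplotype.

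I next consider whether the flanks could misrepresent what lies between them. At roughly 10 to 15 kb per centimorgan, I would expect a crossover within 60 kb in around one progeny in twenty, and those are recognized and listed separately. Double crossovers should be very rare over that distance, and a short gene conversion would not alter the origin of the interval as a whole.

The counts could also mislead if one recombinant had been cloned repeatedly, or if one parent had selfed heavily. Step two removes both problems, along with mixed samples, which makes the binomial test reasonable. Growth differences before cloning could still favor one haplotype, but the aim concerns recovered progeny, so that would be part of the result being measured.

What limits precision is the number of distinct recombinants. If nearly all 120 survive filtering, the 95% confidence interval will extend about nine percentage points on either side of an even split, and it will be wider with fewer. A modest skew could go undetected, which the planned interval will make plain.

I am confident that this genotyping is sufficient. Go ahead with the analysis as written.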